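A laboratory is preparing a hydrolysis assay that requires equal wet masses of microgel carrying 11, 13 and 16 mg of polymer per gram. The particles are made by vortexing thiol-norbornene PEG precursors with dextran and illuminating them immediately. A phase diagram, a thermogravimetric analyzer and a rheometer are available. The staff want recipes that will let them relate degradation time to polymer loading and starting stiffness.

Begin with conservation of PEG. Let P be its overall weight percentage, and let the PEG-rich and dextran-rich phases have concentrations Pt and Pb and masses mt and mb. Then

P(mt + mb) = Pt × mt + Pb × mb.

Rearranging and converting to volumes gives the dextran-rich to PEG-rich ratio,

VR = [(Pt − P)/(P − Pb)] × (ρt/ρb),

with densities near 1.0 and 1.1 g/mL, respectively.

At equilibrium, moving along a tie-line would change only VR, and Pt would fix the loading. Vortexing, however, appears to pull the droplets toward the overall composition, and immediate curing traps them there. Loading therefore depends mainly on P. Recipes ranked by Pt could have equal or reversed loadings, corrupting the degradation comparison.

Over a modest range, approximate the pellet fraction as w = a + bP. Swelling and packing also affect w, so both constants must be measured. The procedure follows.

1. Because w rises less than proportionally, span at least twofold in P, using 2.2, 3.8 and 5.3%.
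2. Choose dextran to place every mixture well within the two-phase region, with VR comfortably above one.
3. Fix a short delay before curing. Standing permits separation, raising w and eventually sacrificing the pellet.
4. Wash, swell and pack identically. Obtain w as mass lost at about 350–425 °C divided by wet mass. This includes interstitial water, so particle interiors are more concentrated.
5. Fit the line and solve P = (w − a)/b for 1.1, 1.3 and 1.6%.
6. Repeat one P on another tie-line. Agreement supports the model, while tracking Pt suggests conditions nearer equilibrium.
7. Vary dextran at fixed P and regress stiffness on P and VR, expecting positive and negative slopes, respectively. Verify with omitted recipes and annealed-scaffold rheology.

Homogenization is inferred, and support is narrow. Recalibrate for other polymers or beyond 2.2–5.3% PEG and roughly 22–39% dextran.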